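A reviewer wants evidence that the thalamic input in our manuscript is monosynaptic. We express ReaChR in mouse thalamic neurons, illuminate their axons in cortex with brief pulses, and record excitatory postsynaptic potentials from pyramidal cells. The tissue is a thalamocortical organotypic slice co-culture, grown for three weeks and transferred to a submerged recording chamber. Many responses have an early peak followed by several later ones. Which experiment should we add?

Add the conventional test with tetrodotoxin (TTX) followed by 4-aminopyridine (4-AP). There is reason to depart from it when axons are strongly illuminated in an intact animal, where millimolar TTX on the brain surface leaves direct input measurable without any rescue. Your tissue is a cultured slice in a bath. Drugs reach it readily, and the in vivo exception gives you no grounds to change the usual recipe.

Aim the light at the cortical axons and save control traces. Perfuse TTX at 1 µM until the patched cell cannot fire during current steps, and record the light response again. Then include 4-AP, starting at 100 µM, to help the illuminated terminals release transmitter. A response present in both drugs supports a direct connection, while peaks that depend on network firing should be gone. Failure to recover means only that you detected no direct input.

Show the reviewer all three conditions, along with block by glutamate antagonists and images confirming that opsin-expressing somata are confined to the thalamic explant.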